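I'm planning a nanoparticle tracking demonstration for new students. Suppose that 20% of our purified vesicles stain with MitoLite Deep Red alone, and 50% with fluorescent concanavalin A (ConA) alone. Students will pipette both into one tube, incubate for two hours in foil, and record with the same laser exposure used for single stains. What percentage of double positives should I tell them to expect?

Bleaching comes to mind first, but equal light exposure gives it no extra opportunity in the class samples. The weak assumption is that figures obtained with separate labels carry over to a mixture. Having distinct binding sites doesn't stop molecules on one nanoscale particle from shielding or dimming one another.

Independent labelling would predict 10%, but your students could see almost none. Simultaneous ConA can nearly wipe out MitoLite detection, for reasons still unsettled, and the class would wrongly infer that the markers never coincide.

Have them add the dyes in turn: 1 µL of MitoLite to 10 µL of vesicles, a provisional hour in foil at room temperature, then 1 µL of ConA for another hour without washing. Dilute to 1 mL with PBS. Rehearse this beside matched single stains and compare each channel. MitoLite should keep roughly two-thirds or more of its positive fraction, but how much of that overlaps with ConA has to be measured.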